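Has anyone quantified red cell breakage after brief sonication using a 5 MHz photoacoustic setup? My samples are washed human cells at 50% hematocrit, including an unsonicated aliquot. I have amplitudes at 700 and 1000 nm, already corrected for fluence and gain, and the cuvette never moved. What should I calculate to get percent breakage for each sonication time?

Calculate how much hemoglobin seems to have vanished. None really has, but at this concentration the near-infrared reading sinks about one percent per percent lysed, so it cannot serve as a true total.

For every aliquot, solve amplitude = εHb·a + εHbO2·b using both wavelengths' extinction coefficients. Percent breakage is roughly 100 × [1 − (a + b)/(a0 + b0)], with zeros marking your unsonicated control.

Validation is sparse, so correct your numbers against that donor's cells mixed with 0–30% lysate, and use repeats to find the smallest detectable change.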